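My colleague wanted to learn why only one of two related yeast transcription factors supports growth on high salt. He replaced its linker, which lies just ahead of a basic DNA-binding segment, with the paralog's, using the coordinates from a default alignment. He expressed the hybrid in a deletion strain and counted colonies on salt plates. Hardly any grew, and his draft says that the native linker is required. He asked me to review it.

The conclusion has to wait for a look at the downstream junction. If the paralog's basic segment is longer, the software may have placed its leading residue in the linker. The hybrid would then have both a foreign linker and an altered DNA-binding segment, and the plates cannot tell those causes apart. An alignment without gaps offers no protection.

He should outline the whole basic stretch by hand in both proteins, pin the two ends together and pad the shorter internally with a gap. The borrowed piece should run from just past the upstream domain, as located on a model, to just before the donor's stretch. The recipient's stretch should follow unchanged, regardless of final length.

If his construct breaks this rule, he should plate a corrected one beside it and wild type, with expression matched. Any growth recovered is a loss he had wrongly assigned to the linker. The concern comes from limited work on mouse Oct4 and may not carry over to yeast. If the stretches are equally long and sharply defined, his junction is probably sound.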